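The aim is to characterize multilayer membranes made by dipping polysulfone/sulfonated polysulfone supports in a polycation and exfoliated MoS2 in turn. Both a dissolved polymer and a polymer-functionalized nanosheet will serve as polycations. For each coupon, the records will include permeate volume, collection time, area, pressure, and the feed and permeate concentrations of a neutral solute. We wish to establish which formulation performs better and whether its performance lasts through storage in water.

The usual practice is to keep MoS2 membranes wet throughout to prevent restacking, but never-dried multilayers can separate from this support during immersion. A ranking by flux could then reward the formulation that lost the most coating.

The primary analysis will therefore use coupons dried for 10 minutes at 60 °C after their final rinse and before storage. They will not be dried fully, as that collapses support pores.

Permeability will be computed as volume/(area × time × pressure) for each formulation and for bare supports, with and without drying. The bare support's decline will be subtracted from each coated decline, and any excess will suggest restacking. We anticipate little excess with the nanosheet polycation and more with the dissolved polymer.

Because improved adhesion has only been judged by eye under one drying condition, immersed coupons from both treatments will be inspected for loose film and exposed support. Steady-state neutral-solute rejection will be compared before and after storage. Formulations will be ranked on permeability only if their coverage and rejection persist.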